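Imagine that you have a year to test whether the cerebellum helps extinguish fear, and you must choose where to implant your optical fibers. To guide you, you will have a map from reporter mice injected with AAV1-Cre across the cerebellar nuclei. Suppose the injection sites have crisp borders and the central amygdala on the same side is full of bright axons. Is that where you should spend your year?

Ask first whose axons those are. Close to the cerebellar nuclei lies the parabrachial nucleus, which projects to the amygdala. In reporter mice, these injections tend to infect some of its neurons directly, and large injections leak more. Crisp borders offer no guarantee, because a reporter needs so little Cre. You might be looking at a real two-step route from the cerebellum. You might also stimulate parabrachial axons, change fear behavior, and give the cerebellum the credit.

So get out the slides and follow the ipsilateral parabrachial nucleus through its full length, then visit its other targets. Will glowing parabrachial cells prove a leak? They will not, since the cerebellum also supplies them. For that question, add a second color to the injection, using a marker that neither depends on Cre nor jumps synapses. Parabrachial cell bodies carrying it suggest leakage or retrograde uptake, while a blank result is reassuring but leaves room for trace infection.

Believe the map for established targets such as the red nucleus. For the amygdala, confirm each proposed step by retrograde tracing before you implant anything.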